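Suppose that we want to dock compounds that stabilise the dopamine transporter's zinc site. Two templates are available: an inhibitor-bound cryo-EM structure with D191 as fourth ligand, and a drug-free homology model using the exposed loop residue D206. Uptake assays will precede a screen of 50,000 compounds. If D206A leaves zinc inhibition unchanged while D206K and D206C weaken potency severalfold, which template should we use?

Begin by sorting the evidence according to whether a change removes something or supplies something. When only the second kind has an effect, the newcomer may be responsible, and the native group may have had no role.

Here all the experimental support for the model would be of that kind. Lysine brings a positive charge that can work at a distance, and cysteine a thiol that could make its own bond to zinc, although the actual cause is unsettled. Reading these shifts as coordination would send the whole library into a pocket that is probably misbuilt.

Use the cryo-EM template. It captures just one outward-open state, but observed coordination outweighs a predicted loop, and the silent alanine agrees with it. That silence would not be conclusive alone, yet modest lysine and cysteine effects give no grounds for overruling it. Because laboratories have reached differing results, verify the choice before screening. Measure both aspartates' distances to zinc in the available structures, then compare adequately expressed D191 and D206 mutants from submicromolar to millimolar zinc. If D191 is the ligand, its removal would be expected to weaken high-affinity inhibition.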